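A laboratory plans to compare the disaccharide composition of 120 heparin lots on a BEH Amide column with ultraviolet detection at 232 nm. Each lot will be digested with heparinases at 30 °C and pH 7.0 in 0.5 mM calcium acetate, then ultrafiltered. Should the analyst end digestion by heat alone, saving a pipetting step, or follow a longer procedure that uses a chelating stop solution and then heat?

The longer procedure appears to do one job twice. Before deleting such a step, ask what else it accomplishes. Two treatments can stop a reaction equally well while sending quite different solutions into the instrument.

Heat inactivates the heparinases but leaves calcium free to cross the filter, whereas a chelator binds it. In LC-MS work, digests lacking EDTA are reported to degrade BEH Amide separation rapidly, even at about 0.1 mM calcium. The metal is probably responsible, although the evidence is thin. Changing the detector does nothing to shield the column, so the same trouble is worth suspecting here. Overlapping peaks would exaggerate some components, and identical lots could seem to differ.

The analyst should choose the longer procedure, for the column's sake. Once digestion is complete, add 5.3 µL of 50 mM EDTA per 100 µL, giving 2.5 mM, about five times the calcium. Earlier addition would deprive the enzymes of calcium they use. Heat at 95 °C for 10 minutes and filter through regenerated cellulose, treating standards alike. Because this detector is different, inject a processed blank to see whether EDTA interferes at 232 nm, then follow the closest isomer pair in a reference digest throughout the series.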